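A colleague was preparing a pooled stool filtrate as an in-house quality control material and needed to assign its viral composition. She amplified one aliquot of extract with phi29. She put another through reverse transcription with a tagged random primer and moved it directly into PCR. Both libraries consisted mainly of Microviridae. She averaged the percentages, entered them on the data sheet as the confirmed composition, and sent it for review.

The percentages should be reported separately as read shares for each workflow, and the word "confirmed" should come off the sheet. Averaging cannot remove a bias that both measurements may share.

Phi29 favors small single-stranded DNA circles such as Microviridae genomes. The second workflow seems independent, especially as it has no second-strand step, but it recovers these viruses readily too. Reverse transcriptase can copy their DNA under conditions that leave double-stranded genomes unprimed. Without a cleanup, tagged random primer reaches the PCR and can tag the other end. Microviridae could thus dominate both libraries without dominating the filtrate.

Before assigning values, add equal genome copy numbers of a single-stranded circular control and a double-stranded control to the extract. Repeat both workflows and divide the first control's mean coverage by the second's. A ratio well above one in both indicates a shared preference. Then quantify the main phages in unamplified extract by quantitative PCR.

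The proposed mechanism has not been tested and findings differ between laboratories, so this material needs its own check.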